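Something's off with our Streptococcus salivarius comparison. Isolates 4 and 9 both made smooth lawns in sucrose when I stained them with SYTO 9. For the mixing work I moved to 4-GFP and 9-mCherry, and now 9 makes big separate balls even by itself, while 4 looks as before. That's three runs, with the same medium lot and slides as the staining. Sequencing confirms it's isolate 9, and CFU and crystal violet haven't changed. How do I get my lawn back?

Most likely the mCherry construct is making 9 aggregate, and the lawn will come back with a different label. A construct can make one isolate clump while leaving another unchanged, so swapping the colours may be enough. The insertion site, resistance marker or heavy mCherry expression may be responsible, or you may have picked up a secondary mutation affecting surface adhesins or glucan production. Confirming the isolate's identity doesn't exclude these, and CFU and crystal violet can stay the same while the architecture changes completely.

First, grow parent 9 and 9-mCherry side by side from frozen stocks in your sucrose medium, without antibiotic. Stain both with SYTO 9, handle them identically and compare them in the green channel. Include three or four independent transformants if you have them, plus a well with antibiotic if you have been using selection. Look at everything in transmitted light before staining or rinsing, too.

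If only your current clone makes balls, replace it with a sibling that matches the parent. If all the transformants do, suspect the construct. The simplest remake is to put the GFP construct that works in 4 into 9, and the red one into 4. Neither is guaranteed to be neutral in its new host, so image each alone beside its parent in three runs, using the same far-red counterstain. If both match, mix 9-GFP with 4-mCherry. If the balls follow mCherry, use a weaker promoter or another red protein, such as codon-optimised mScarlet-I, ideally with the GFP construct's backbone and marker. If 9 makes balls with either colour, change the backbone or insertion site.

If the balls appear only with antibiotic, leave it out during biofilm growth and check label retention by plating at the end. If SYTO 9 reveals a lawn between red balls, you have uneven expression or label loss, which calls for a stable chromosomal label with a constitutive promoter. Should the parent also make balls before staining, your earlier rinses probably removed them.

To keep moving, mix 4-GFP with unlabelled 9 and use a far-red nucleic acid counterstain, scoring GFP-negative cells as 9 after confirming that 4 alone is uniformly green. I wouldn't adjust the sucrose to force a lawn, or trust mixing results from the present clone, because its clumping would look like segregation between isolates.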